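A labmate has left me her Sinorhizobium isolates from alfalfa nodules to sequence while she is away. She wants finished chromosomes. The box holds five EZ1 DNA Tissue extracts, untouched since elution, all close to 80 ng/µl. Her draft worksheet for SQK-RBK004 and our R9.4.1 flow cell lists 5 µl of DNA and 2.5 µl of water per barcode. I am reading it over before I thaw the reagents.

Her arithmetic gives 400 ng, but it also sends 5 µl of EZ1 buffer into the transposase step. Anything over 2 µl is said to inhibit this preparation, with sodium azide the suspect. I am changing each row to 2 µl of DNA plus 5.5 µl of water. The resulting 160 ng is above the roughly 125 ng that can close a chromosome, so purification seems unnecessary. Because the inhibition remains unconfirmed, I will also barcode one isolate at her volume and after bead cleanup, then compare read yields.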